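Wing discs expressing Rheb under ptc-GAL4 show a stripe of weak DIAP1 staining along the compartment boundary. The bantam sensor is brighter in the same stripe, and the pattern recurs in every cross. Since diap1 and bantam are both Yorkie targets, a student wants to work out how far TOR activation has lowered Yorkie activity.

Write DIAP1 protein as D = aY and bantam activity as B = bY, where Y is Yorkie-driven transcription and a and b collect all other influences. Halving Y gives the same observations as halving both a and b, so agreement cannot determine Y. High TOR appears to lower a and b, though the evidence is limited.

Therefore measure Y with fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter, validated by Yorkie knockdown. Claim inhibition only if they fall, ideally alongside enhancer occupancy. Localization cannot substitute, since TOR inhibition makes Yorkie more nuclear and less phosphorylated while binding and output decline.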